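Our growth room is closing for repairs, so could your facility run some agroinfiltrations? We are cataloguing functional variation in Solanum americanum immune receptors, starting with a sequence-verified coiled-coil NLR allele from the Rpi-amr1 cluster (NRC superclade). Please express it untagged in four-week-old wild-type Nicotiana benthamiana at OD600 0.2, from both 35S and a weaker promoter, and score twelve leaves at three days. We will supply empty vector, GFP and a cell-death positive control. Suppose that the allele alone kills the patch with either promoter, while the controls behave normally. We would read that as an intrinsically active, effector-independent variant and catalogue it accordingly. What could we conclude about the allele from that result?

My first concern is overexpression, since abundant NLR protein can kill a patch on its own. Death from the weaker promoter would make that less likely, although weaker need not mean native. The protein is untagged and the sequence verified, so tag artefacts and cloning mutations are out. Normal empty vector and GFP patches would exclude general infiltration damage, and twelve leaves is ample for a clear phenotype.

So I would believe that the allele causes the death. But is it really alone in that patch? It is surrounded by another species' proteins, and as a presumed sensor it would signal through N. benthamiana's NRC helpers. A normally regulated receptor could fire because it recognises a host protein there, or is mismatched with a foreign partner. Agrobacterium is also present and delivers its own virulence proteins. Either source could supply a trigger with both promoters, and the controls would look normal because none contains this receptor.

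Does the allele's origin help? If it comes from a healthy S. americanum plant, that plant tolerates it. It might be poorly expressed or suppressed there, but it might equally be inactive until it meets something in our assay. I can't dismiss that, and it would change the catalogue entry from an autoactive receptor to one with a recognition specificity or incompatibility.

An NRC knockout wouldn't settle this, because both intrinsic and triggered activity could need helpers. A P-loop mutant has the same weakness. The useful test changes the background and removes the bacterium, for example by transfecting S. americanum protoplasts, ideally from the source accession, and comparing viability with a non-killing allele at similar expression. Death there would support intrinsic activity, while survival despite expression would point to our assay context.

I would run the infiltrations as requested, but record that result as "causes cell death in agroinfiltrated N. benthamiana without a co-expressed effector". The label "intrinsically active, effector-independent" should wait for the native-background test.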